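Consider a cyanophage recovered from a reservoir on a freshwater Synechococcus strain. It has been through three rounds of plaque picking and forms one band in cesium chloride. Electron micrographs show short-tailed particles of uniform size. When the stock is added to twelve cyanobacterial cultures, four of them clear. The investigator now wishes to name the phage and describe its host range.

For now, the four cleared cultures describe the stock. Two phages with quite different genomes can pass together through all of this purification and even recur together in single plaques. Picking plaques assumes that phages separate independently, a gradient sorts by density, and a micrograph shows only size and shape. A hidden pair would be counted as one phage and credited with the hosts of both. Establish the contents as follows.

1. Treat particles from the assayed stock with nuclease to remove free DNA. Inactivate the enzyme, then extract the packaged DNA and sequence it deeply.
2. Assemble all clean reads de novo and inspect every viral contig. This is the decisive step, because keeping only the best contig discards the evidence of a second phage.
3. Count complete genomes. Separate circular assemblies with their own terminase, portal and capsid genes indicate separate phages. Compare coverage and search unmapped reads for a minor member. If one genome explains essentially all viral reads, accept one phage within the detection limit and go to step 6.
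4. Otherwise, design specific primers for each genome, for example in the large terminase gene, and test lysates from several fresh plaques. Propagate and resequence any with just one marker. If the markers stay together, report co-occurring phages.
5. Look for integrases, repressors and excisionases, and run the same PCR on uninfected Synechococcus to check for a prophage.
6. Confirm productive infection of each cleared strain by dilution plating or a rise in titer. For a mixture, use genome-specific quantitative PCR to learn which member increases over the inoculum.

Evidence for such persistent pairs is thin, so their frequency and cause are unknown, and inflated host range is an inferred risk. Until the sequence is in hand, write that the stock showed one morphotype, cleared four strains and may contain several phages.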